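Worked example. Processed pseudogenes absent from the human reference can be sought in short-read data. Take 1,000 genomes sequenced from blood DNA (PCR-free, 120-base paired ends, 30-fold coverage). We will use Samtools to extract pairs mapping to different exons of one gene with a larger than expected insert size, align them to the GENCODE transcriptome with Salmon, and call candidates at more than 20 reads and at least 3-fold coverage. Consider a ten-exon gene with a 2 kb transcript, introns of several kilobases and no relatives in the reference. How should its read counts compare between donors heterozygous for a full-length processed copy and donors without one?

A processed pseudogene is a reverse-transcribed mRNA inserted into the genome, so its exons lie side by side. When the reference lacks that copy and has no related sequence, its reads align to the parent gene. A fragment of a few hundred bases that crosses an exon junction then appears to span several kilobases, and the pair is extracted.

Could a donor without the copy produce such pairs too? That would need introns short enough for an ordinary fragment to bridge, or related sequences whose reads are misplaced, and this gene has neither. Its mRNA is not a realistic source, because a genomic DNA library is made without reverse transcription. Occasional chimeric fragments or alignment errors might supply a stray pair, but are very unlikely to give more than 20 reads linking exons of this one gene.

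Now estimate the signal in a carrier. Thirty-fold coverage is shared between two sets of chromosomes, so a heterozygous insertion is covered about 15-fold. A 2 kb copy yields roughly 15 × 2,000 / 120 = 250 reads, or 125 pairs. The exons average 200 bases, so with typical fragments of 300 to 500 bases, most pairs lying within the copy will have their mates in different exons. Some will be lost because they overlap the insertion's ends, align poorly across a junction or fall entirely within a long terminal exon. Roughly 100 to 200 reads should remain, giving about 6- to 12-fold coverage of the transcript. Three-fold coverage requires only 50 reads, so both thresholds should be cleared comfortably.

Heterozygous donors should thus show on the order of 100 to 200 reads and be called as candidates, while donors without the copy should show zero or close to it.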